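When is a second opinion worthless? Consider mapping where a protein binds DNA by capturing it with antibodies. Occupied sites near gene starts can escape, possibly because other proteins get in the way, and another survey built on antibody capture tends to lose those very sites.

Or consider probing a leaf's zinc chemistry with a fine X-ray beam. Hotspots and apparent background can agree yet differ from bulk tissue, possibly because every readable point is fairly rich in zinc. Each time, the second opinion inherits the first one's limitation.

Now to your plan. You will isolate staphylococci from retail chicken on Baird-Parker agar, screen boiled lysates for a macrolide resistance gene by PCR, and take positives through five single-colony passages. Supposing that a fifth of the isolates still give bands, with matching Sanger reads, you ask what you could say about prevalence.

All your opinions come from one detector, so they will repeat its mistakes. Your final PCR is the second survey, and your reads, like those leaf points, describe whatever gave a signal, however unrepresentative. You, though, risk overcounting. Template a thousand to millions of times below carrier abundance can remain detectable after all five passages.

You could call a fifth PCR-positive, but persistent, sequence-verified bands would not make them carriers. Please compare the target with single-copy *tuf* by qPCR, normalising to a verified carrier. Count ratios near one or higher, list those around 0.001 or lower as traces, and test several separate colonies from anything between.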